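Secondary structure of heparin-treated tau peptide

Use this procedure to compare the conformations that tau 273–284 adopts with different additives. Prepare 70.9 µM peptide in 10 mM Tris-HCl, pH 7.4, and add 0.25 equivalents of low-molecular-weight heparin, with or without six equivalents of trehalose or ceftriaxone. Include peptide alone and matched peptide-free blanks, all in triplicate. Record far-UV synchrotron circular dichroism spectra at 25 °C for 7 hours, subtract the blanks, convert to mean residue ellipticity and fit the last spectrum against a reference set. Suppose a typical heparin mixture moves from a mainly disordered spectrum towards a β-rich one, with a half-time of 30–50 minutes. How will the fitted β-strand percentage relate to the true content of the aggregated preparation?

Only the last spectrum is fitted, so it represents the aggregated state only if conversion has finished by then. Seven hours is about 8 to 14 half-times. For a roughly exponential approach, less than 1% of the change remains even at the slow end, and a sigmoidal curve with the same midpoint would usually finish sooner. An additive would have to stretch the half-time to about two hours to leave a tenth of the change outstanding, and that would be visible as continuing drift in the spectra already being recorded. For the typical heparin mixture, the run is long enough.

The fitted β-strand percentage will therefore be an approximate estimate of the content at the plateau, with no meaningful shortfall from unfinished conversion. It averages over all the peptide in the beam, including any that remains soluble and disordered. As with any reference-set fit of aggregates, treat the absolute figure as semi-quantitative. Report the triplicate mean, spread and fit residuals, and compare additives against heparin-treated peptide using the same reference set and wavelength range.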